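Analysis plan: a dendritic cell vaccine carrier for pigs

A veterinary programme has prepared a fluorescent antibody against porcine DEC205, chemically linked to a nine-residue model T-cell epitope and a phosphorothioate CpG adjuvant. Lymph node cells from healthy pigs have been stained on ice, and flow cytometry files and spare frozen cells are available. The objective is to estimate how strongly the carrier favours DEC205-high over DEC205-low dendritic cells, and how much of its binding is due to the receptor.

A conjugate's fluorescence records every way it attaches to a cell, whether through antibody, peptide or oligonucleotide. Cargo can bind even on ice, so a simple brightness ratio cannot isolate the receptor's contribution.

Both populations will therefore be stained with the carrier, the cargo-free antibody and, crucially, a similarly loaded isotype. A 0.3–120 nM titration will identify a subsaturating dose. Cells will be pretreated for 15 minutes with 100 µg/ml unlabelled antibody, 15 µM free epitope or 5 µM non-stimulatory phosphorothioate oligonucleotide. Mixtures will be included because CpG binding could hide a peptide contribution.

For each population, we will report (unblocked − blocked)/(unblocked − background) from median intensities, without forcing the fractions to add to one. Inhibition by either cargo competitor will identify that cargo as a binding route.

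Peptide binding will prompt a redesign using a longer peptide or, preferably, genetically fused whole antigen, with blockade repeated before and after CpG attachment. The peptide effect is known only from limited mouse work on one epitope, so these tests will decide whether it applies here. Claims about uptake or priming will require in vivo comparison with the loaded isotype.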